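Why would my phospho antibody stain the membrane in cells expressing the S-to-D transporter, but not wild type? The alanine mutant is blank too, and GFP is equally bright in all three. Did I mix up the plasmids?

Probably not. The likeliest explanation is that the antibody recognises the aspartate as a stand-in for phosphoserine, which some phospho antibodies do. Phosphatases can't erase that epitope, whereas wild type may be phosphorylated only rarely, briefly or away from the membrane. The alanine mutant should be blank either way, and equal GFP argues against an expression difference.

The possibilities, in order, are these:

- The wild type needs a stimulus. Activate the relevant kinase, or treat with 50 nM calyculin A for 10 to 15 minutes, watching for rounding and detachment. If wild type lights up while alanine stays blank, the antibody is reporting your site.

- The wild type loses its phosphate during handling. Fix straight from the medium in 4% PFA, include phosphatase inhibitors such as sodium fluoride and beta-glycerophosphate in the subsequent buffers, and block in BSA.

- The phosphorylated wild type leaves the membrane, so the bright GFP there is mostly unmodified protein. This may not hold for your transporter, but slower internalisation of the alanine mutant would be a hint. Trap the internal pool by blocking recycling or degradation (in plant cells, try 10 µM brefeldin A for 30 minutes if its trafficking is sensitive). Look for internal staining that overlaps GFP in wild type but not in identically treated alanine cells.

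- The mutation changes trafficking. Equal brightness doesn't mean equal surface delivery, so check whether the GFP is at the membrane in all three. If only the D mutant gets there, it may simply be concentrated enough to detect, and a blot will compare them more fairly.

- The wild type and D plasmids were swapped. This would fit if the wild type is phosphorylated at rest and the antibody ignores aspartate. Sequencing the actual preps you transfected settles it cheaply.

The quickest test at the bench is lambda phosphatase on fixed, permeabilised D cells, alongside a buffer-only coverslip, for about 30 to 60 minutes at 30 °C with manganese. Staining that survives points to recognition of the mimic, provided a known phospho stain disappears in parallel. Staining that vanishes means real phosphate, either from a swapped plasmid or from a neighbouring site promoted by the mutation.

If wild type stays blank after stimulation and trapping, immunoprecipitate through the GFP and blot it, or run a Phos-tag gel. A recognised D mutant is a useful positive control for detection, but don't count its staining as evidence that the site is phosphorylated in cells.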